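A neuroscientist would naturally assume that a dividing cell bearing NG2 is a precursor of myelin-forming cells. I read that microglia, the brain's immune cells, can bear it too. Irradiation makes more of them divide, so the overcount tends to be worst in treated tissue.

My other reading concerns stool DNA. Genes taken as evidence of a bile acid conversion persist in short bowel patients who make almost none of its products. Similar genes in other bacteria are probably responsible, and the advice is to rely on more selective ones.

I see a common logic: change the population being searched, and an old signature may acquire new owners.

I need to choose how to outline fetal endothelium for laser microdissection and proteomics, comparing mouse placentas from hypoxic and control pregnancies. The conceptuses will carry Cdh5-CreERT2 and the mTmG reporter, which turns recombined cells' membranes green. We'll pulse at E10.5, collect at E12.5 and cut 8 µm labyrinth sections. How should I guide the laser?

Following the green is tempting, but that would let a signature from other organs define my sample. Trophoblast could be my microglia. Its proteins would pass as endothelial, and if hypoxia changes its abundance, I could report an endothelial response that never occurred.

With Ai14 on this schedule, the driver labels sinusoidal giant cells and MCT1-positive SynT-I, the syncytial layer nearer maternal blood, probably because they express Cdh5. MCT4-positive SynT-II is unlabeled, while most fetal endothelium and around 70% of hematopoietic progenitors are labeled. I can only suspect that mTmG behaves similarly.

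I'll check confocal sections stained for MCT1 and MCT4 for green bordering maternal spaces, and guide the laser by a rapid CD34 or Endomucin stain. Unlike a miscounted cell, captured tissue can't be excluded afterwards, and these layers are very thin. I'll therefore assay pilot cuts for both transporters, and call the material endothelial-enriched.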